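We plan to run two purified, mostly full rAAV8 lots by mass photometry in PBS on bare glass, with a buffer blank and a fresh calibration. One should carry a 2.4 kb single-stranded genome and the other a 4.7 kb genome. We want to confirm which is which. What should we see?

You will be watching particles that bind reversibly to a surface, a circumstance in which the sample can generate background missing from its blank. With rAAV8, broad counts appear below 2 MDa, probably from short-lived contacts, and some noise reaches the empty-capsid window. That misleads anyone who counts those events as fragments or empties.

Your identification, though, rests on where the dominant peak lies. An empty shell weighs about 3.7 MDa, and each kilobase of single-stranded DNA adds about 0.3 MDa. The low-mass spread may well appear, but it cannot reverse the order of two peaks so far above it.

Expect main peaks near 4.4 and 5.1 MDa. Run the samples as planned, fit those peaks, and assign the longer genome to the heavier one.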